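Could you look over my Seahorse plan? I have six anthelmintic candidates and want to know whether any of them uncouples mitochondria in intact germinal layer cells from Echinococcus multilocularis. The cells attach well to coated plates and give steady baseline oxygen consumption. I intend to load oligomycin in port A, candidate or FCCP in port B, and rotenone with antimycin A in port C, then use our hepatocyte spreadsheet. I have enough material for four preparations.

Your spreadsheet presumably subtracts the rate after port C as non-mitochondrial. These cells may ignore both inhibitors while still responding to FCCP. Subtraction would then erase nearly the whole baseline and leave you dividing by noise.

That insensitivity rests on one laboratory's observation, so spend your first preparation comparing the inhibitors with vehicle, and verify the stocks on your hepatocytes. If parasite respiration falls to a clear plateau, keep the correction. Otherwise, drop port C and the subtraction, and treat the mitochondrial share as unknown.

Titrate FCCP from 0.05 to 1.6 µM, and find each candidate's peak separately. In the remaining three experiments, inject oligomycin to 1.5 µM, followed by candidate, FCCP or matched DMSO. For each well, calculate (after − before) / before from the readings flanking port B. Make sure the earlier rate is well above cell-free background, and report concentrations alongside responses.

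Confirm hits with the membrane potential dye TMRE. Faster oxygen consumption together with dimmer staining than in DMSO controls supports uncoupling.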